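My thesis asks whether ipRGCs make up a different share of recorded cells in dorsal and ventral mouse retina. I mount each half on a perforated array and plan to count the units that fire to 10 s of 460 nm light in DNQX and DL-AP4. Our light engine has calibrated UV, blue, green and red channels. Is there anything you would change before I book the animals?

Yes. As written, your experiment would probably map mainly M1 cells. Other types seem to need synaptic drive for their small melanopsin currents to affect spiking, so expect the drugs to reveal only about one candidate in three.

Begin each dark-adapted recording in drug-free medium. Mix two lights that differ strongly for melanopsin but are identical for both cone opsins, which matters especially because opsin expression changes from dorsal to ventral retina. Make both bright enough to saturate rods transiently. Alternate them for ten 10 s presentations each, with 80 s of darkness between.

Score a unit positive when the melanopsin-rich light gives more spikes in the final 5 s (t-test, p < 0.0025) with no comparable advantage in the opening 0.5 s. If many units differ at onset, revisit your matching and brightness.

Then do your drug experiment and pool the two lists. Never demand agreement, because sensitive M1 cells usually fail the spectral comparison, probably through persistent firing or depolarization block.

This has not worked equally well in every lab. Before believing a regional difference, measure how often units pass in both halves of melanopsin-knockout retinas.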